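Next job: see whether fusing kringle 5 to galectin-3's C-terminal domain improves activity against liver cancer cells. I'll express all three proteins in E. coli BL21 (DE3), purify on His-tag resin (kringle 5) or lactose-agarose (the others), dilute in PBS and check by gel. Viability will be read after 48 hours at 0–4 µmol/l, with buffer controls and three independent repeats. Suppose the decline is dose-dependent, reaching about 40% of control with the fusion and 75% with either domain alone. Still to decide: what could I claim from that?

Let's put the amounts up first. The fusion is roughly 27 kDa, so 4 µmol/l is about 0.1 mg/ml. Dosing by molarity gives us the same number of each domain as in the corresponding single-domain well, and we see a 60% loss of signal against 25%.

Could endotoxin account for that? If we guess 100–10,000 units per milligram, we have roughly 1–100 ng/ml at the top dose, and it would rise with the protein. That would matter for macrophages, but liver cancer lines are generally hard to kill with endotoxin alone, even at microgram-per-millilitre levels. The fusion and galectin domain also share a purification route. We would need both much dirtier fusion and unusually sensitive cells, so this is an unlikely explanation.

Next we consider what dilution leaves behind. If we elute with roughly 100 mmol/l lactose or 250 mmol/l imidazole and dilute twentyfold, we retain about 5 or 12 mmol/l. Controls matched to each elution buffer cover direct toxicity, and imidazole would, if anything, make kringle 5 look more active. That much lactose could occupy the galectin site, whose dissociation constant is roughly a millimolar or less, but it would act on both galectin proteins. We should match or remove it, though it is unlikely to create the fusion's lead at comparable dilutions.

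Finally, the fusion supplies two active domains at once. Independent effects would leave 0.75 × 0.75, or about 56% of control. Our 40% is lower, but that modest gap from a calculated expectation cannot establish synergy.

So we can claim that the fusion reduces viability dose-dependently in these cells and is more active than either domain alone, as prepared, at equal molarity, reaching half of control below 4 µmol/l. To claim that joining the domains is itself beneficial, we need to beat a mixture containing 4 µmol/l of each. The assay does not yet distinguish killing from slowed growth or show tumour selectivity.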